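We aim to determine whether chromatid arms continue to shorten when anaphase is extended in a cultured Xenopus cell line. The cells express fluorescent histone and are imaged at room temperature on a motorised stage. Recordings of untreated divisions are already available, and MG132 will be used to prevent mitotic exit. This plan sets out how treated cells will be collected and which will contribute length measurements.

Establish how far ahead of anaphase these cells need the drug before collecting any lengths. Inhibition has to begin after securin loss permits separation and before cyclin B runs out. Addition at onset achieves this in human U2OS and RPE1 cells, whereas Drosophila S2 cells require about 30–60 minutes of lead, an estimate drawn from few cells. Borrowing either schedule could leave us with only normal exits or metaphase arrests.

1. In a pilot, we will mark many metaphase cells in drug-free medium, without preferring those about to divide, and acquire one baseline round.
2. We will add MG132 to 20 µM, log the time and leave it in.
3. We will image all positions about every five minutes for at least two hours, continuing even if the first cells exit normally.
4. Each complete movie will be classed as normal exit, anaphase arrest or metaphase arrest. Anaphase arrest requires separated, condensed chromatids without nuclear reformation long after controls have exited. Final frames alone can mislead, because arrested cells may regroup into a metaphase-like arrangement.
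5. We will calculate lead time as onset time minus addition time and plot outcome against it. The usable window lies between the normal exits and the point at which anaphase entry ceases.
6. If that window is near zero, we will dose individual cells at onset. Otherwise, we will dose cohorts and retain cells entering anaphase inside it, filming them faster if needed. Any change of dose or temperature will require another pilot.
7. In a subset held for 30–60 minutes, we will add 10 µM RO-3306. Prompt exit would support an arrest maintained by Cdk1.

Arm lengths will be measured before any regrouping and compared with untreated anaphases, since the arrest is only an anaphase-like state. The yield is unknown, so the pilot will also determine how many dishes we prepare.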